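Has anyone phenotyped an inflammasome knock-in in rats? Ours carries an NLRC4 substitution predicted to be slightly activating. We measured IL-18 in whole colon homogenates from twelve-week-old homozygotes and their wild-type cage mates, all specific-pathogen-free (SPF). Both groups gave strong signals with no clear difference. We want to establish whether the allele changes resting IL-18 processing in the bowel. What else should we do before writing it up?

**Best answer:** Repeat the comparison in germ-free rats, keeping SPF groups of both genotypes alongside them. Your strong signals may largely reflect IL-18 induced by commensals, which cage mates share. Removing the microbes can bring wild types close to zero and leave the mutation's contribution visible.

Ask a gnotobiotic facility to rederive heterozygotes and intercross them in isolators, with sterility verified by culture and 16S PCR. That takes months, so first look for raised serum IL-18 to support the expense. Antibiotics leave microbes behind and are not a validated substitute.

Match the four groups for age and sex, assay flushed whole colon in one batch, and normalize to total protein. Fit genotype, housing and their interaction. Masking predicts a positive value for (mutant − wild type) germ-free minus (mutant − wild type) SPF. Claim increased processing only if blots also show more cleaved IL-18.

This reasoning rests on limited mouse evidence, so check that your germ-free wild-type rats really lose most of their tissue IL-18. An allele that needs microbial ligands could also go quiet in isolators, which is another reason to retain the SPF animals.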